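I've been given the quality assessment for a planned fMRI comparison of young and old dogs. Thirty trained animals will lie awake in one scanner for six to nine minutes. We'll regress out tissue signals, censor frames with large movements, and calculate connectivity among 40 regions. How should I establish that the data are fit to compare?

Anaesthesia is the obvious concern in animal imaging, but these dogs are awake.

What bothers me is judging recordings after their worst parts have gone. If subjects lose different amounts, the leftovers can look deceptively similar. Stained bacterial films do something comparable: treated films can withhold more dye from ethanol, so the extracts match although the staining differs.

My extract would be mean displacement over surviving frames. A fidgety dog could look calm, and I might attribute its noisier connectivity to age.

In people, connectivity can pass the mean-motion check yet depend on frames lost. In dogs I only suspect it, so I'll correlate every connection with displacement, censored-frame count and proportion retained, comparing each with a permutation null. I'll borrow the human convention of over 95% overlap. Any failure sends me back to denoising or exclusions, then through all three checks, before I look at age.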